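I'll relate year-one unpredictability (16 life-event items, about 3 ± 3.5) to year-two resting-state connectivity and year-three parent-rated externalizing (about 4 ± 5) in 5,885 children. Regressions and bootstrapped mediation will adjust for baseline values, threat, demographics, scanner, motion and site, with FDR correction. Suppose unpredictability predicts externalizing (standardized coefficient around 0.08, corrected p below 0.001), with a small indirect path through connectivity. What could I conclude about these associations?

A regression coefficient pools contributions from every child, with most weight going to those unusual on both predictor and outcome. Both questionnaires are skewed, so could a few extreme children create the association? A coefficient of 0.08 across 5,885 children represents summed standardized cross-products of roughly 400–500. The scales are bounded, and even a child four standard deviations high on unpredictability and six on externalizing adds only about 24. A handful could nudge the estimate but could not produce it. The indirect path has less margin, but dependence on a few extreme connectivity values would widen its bootstrap interval, since each child is absent from about 37% of resamples.

I could conclude that greater unpredictability predicts slightly more externalizing two years later, beyond baseline values, threat and the other covariates. The size is about 0.4 points per 3.5 points of unpredictability. If the bootstrap interval excludes zero, connectivity statistically accounts for a small part of this. These are modest prospective associations, consistent with mediation, although an observational design cannot establish causation.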